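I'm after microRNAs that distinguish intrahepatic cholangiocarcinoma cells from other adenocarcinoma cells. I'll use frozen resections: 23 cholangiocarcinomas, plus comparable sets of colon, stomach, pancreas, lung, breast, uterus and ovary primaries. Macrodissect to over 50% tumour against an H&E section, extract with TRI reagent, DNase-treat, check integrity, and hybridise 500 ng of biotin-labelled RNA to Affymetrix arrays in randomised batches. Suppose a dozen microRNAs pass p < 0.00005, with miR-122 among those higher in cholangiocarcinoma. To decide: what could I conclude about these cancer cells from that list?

The obvious reading is that these dozen microRNAs distinguish cholangiocarcinoma cells from other adenocarcinoma cells. The threshold is strict, and randomised batches make a processing artefact unlikely.

However, miR-122 is extremely abundant in hepatocytes and nearly absent from the comparison organs. Only the cholangiocarcinomas were cut from liver, and macrodissection leaves up to half of each sample as non-tumour tissue. Even a few percent of hepatocytes could produce this signal, consistently enough to give a tiny p value. Other hits could likewise reflect each tumour's host organ.

So the list distinguishes the resected tissues, but I cannot yet assign it to the cancer cells, and miR-122 most likely comes from admixed liver. I will profile adjacent normal tissue from each organ and check whether candidates track hepatocyte content. Liver metastases of the other adenocarcinomas would give a comparison with the same background. Before calling any candidate a cancer cell marker, I will localise it by in situ hybridisation or measure it in laser-captured tumour cells.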